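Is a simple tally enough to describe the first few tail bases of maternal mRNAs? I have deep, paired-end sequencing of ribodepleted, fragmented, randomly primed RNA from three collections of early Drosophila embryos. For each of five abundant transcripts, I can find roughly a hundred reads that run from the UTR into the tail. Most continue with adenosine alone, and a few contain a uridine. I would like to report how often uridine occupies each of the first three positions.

A tally is appropriate for these data.

The case that needs more work is a tail library made by ligating a 3′ adapter and amplifying between it and a gene-specific primer. Such amplicons can make uridine look about as common as adenosine at the junction, even when other preparations barely detect it there. Your libraries were randomly primed from fragmented RNA, so they never went through that selection. They are the sort of data one would collect to check an amplicon result, and you can analyze them directly.

1. Gather the junction-spanning reads for each transcript, requiring enough UTR sequence to assign them uniquely. Remove sequencing adapters, apply your usual quality filters, and count overlapping mates as one fragment.

2. Orient the reads to the mRNA and check the junction against the genome. Cleavage sites can vary, so do this for each read. A base that could be genomically encoded should not be scored as an added uridine.

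3. At each of the three positions, divide the number of tails with U by the number of tails read at least that far. A read that stops at position two does not belong in the denominator for position three.

4. Give the numerator, denominator and a binomial confidence interval for each transcript. Show the three collections separately before pooling them.

5. State separately whether uridine was detected, how frequent it was, and where it lay. Compare rare calls with the mismatch rate in the adjacent UTR, since an isolated one may be a sequencing error.

A hundred reads will easily distinguish a few percent from about half, although they will not resolve small differences between transcripts. These fragments generally do not cover whole tails, so describe the result as the composition of the first three positions, just as you planned.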